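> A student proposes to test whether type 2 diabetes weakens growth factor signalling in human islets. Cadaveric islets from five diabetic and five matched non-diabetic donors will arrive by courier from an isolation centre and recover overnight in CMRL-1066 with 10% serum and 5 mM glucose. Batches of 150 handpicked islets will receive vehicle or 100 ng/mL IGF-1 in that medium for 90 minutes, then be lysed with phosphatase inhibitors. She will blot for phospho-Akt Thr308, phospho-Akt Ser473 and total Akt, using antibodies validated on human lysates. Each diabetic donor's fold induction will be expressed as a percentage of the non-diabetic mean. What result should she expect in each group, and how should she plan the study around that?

The natural prediction is strong Akt phosphorylation in non-diabetic islets and a blunted response in diabetic ones. That depends on the vehicle samples being quiet enough for added IGF-1 to make a measurable difference.

Antibody recognition and dephosphorylation after lysis are reasonably covered. Handpicking and total Akt deal with much of the variation in tissue amount, and 100 ng/mL is ordinarily an ample dose. The medium is harder to dismiss. Ten percent serum supplies growth factors that already activate Akt, along with binding proteins that can sequester added IGF-1. Islets also release their own insulin, even at 5 mM glucose, onto the same pathway. Isolation and transport stress may further disturb the baseline, and by 90 minutes an early response may have subsided.

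These influences need not be equal between groups. Diabetic islets may secrete less insulin and contain proportionally fewer beta cells. A lower baseline could give them a larger fold induction despite no better signalling, while a stress-raised baseline could imitate resistance. Donor matching fixes neither problem.

Her normalisation would then conceal a failed stimulation. If controls rose only 1.1-fold and diabetic islets did not respond at all, she would report 91% of normal, which sounds like preserved signalling although the assay had barely detected any.

I would therefore expect little or inconsistent induction in both groups under this protocol, including the healthy controls. I am moderately confident of that, and a flat result would say little about diabetes.

She should establish a response in islets from two or three non-diabetic donors before committing scarce diabetic tissue. After overnight recovery, she should compare her proposed conditions with a few hours in fresh serum-free medium containing BSA, sampling at about 15 and 90 minutes with matched vehicles. The donor comparison should proceed only under a condition giving clear, reproducible induction. She should then report basal and stimulated phospho-Akt relative to total Akt for every donor, comparing the paired changes between groups in place of percentages of the control mean.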